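To test whether a gene protects a plant against a virus, researchers transfer it to a susceptible line and rate the symptoms. Yellowing may fall sharply while curling continues, so an overall rating, governed by the curling, undersells the gene. Each symptom needs its own score.

A related problem arises in describing yeast's unstable transcripts. The average nucleosome profile, a map of DNA packaging, dips at their ends, but the dip comes mainly from entries that fail retesting, perhaps because they are really stable. In each case, one component dictates a summary meant for the whole.

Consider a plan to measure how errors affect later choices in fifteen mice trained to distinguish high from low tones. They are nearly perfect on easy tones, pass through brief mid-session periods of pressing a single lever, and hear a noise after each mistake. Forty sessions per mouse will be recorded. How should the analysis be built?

The errors here form a mixed catalogue, and its most distinctive members can control the average. Single-lever periods resemble the doubtful transcripts, and like curling they carry undue weight, because these mice otherwise rarely err. A pooled regression will lean towards repetition, and can report it even if engaged mice switch.

Two plots expose the contamination: error weights that remain positive and nearly constant over seven lags, and repetition probability that ascends with consecutive errors. Trials cannot be retested as transcripts can, so the primary analysis should infer engagement with a GLM-HMM, a model of hidden choice states. Compare one to four states on held-out sessions, identify engagement by steep psychometric curves, assign trials at 0.8 posterior probability, and refit engaged and disengaged trials separately. Because the sorting can itself create apparent switching, compare the weights with those from simulated state-switching mice that have no history effects.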